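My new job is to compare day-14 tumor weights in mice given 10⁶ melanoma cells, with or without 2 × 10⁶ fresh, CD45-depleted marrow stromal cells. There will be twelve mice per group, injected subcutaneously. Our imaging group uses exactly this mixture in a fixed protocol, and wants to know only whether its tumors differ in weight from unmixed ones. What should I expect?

One heavy dose of cells makes me pause, because an effect can be missing at the top of a range yet present further down. These stromal cells can restrain melanoma at one per ten tumor cells, barely do so at parity, and fail at two to one. The cause is unknown. Anyone asking whether they can suppress at all should start near a tenth, or drop there after a null.

But that trap requires drawing a conclusion about doses that weren't tested, and I'm being asked about this mixture alone. Even strong suppression at a lower dose couldn't change the answer.

I expect little or no difference, although labs disagree enough that I need to measure it. I'll run the two groups as planned, and report the weight difference and its confidence interval for that dose.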